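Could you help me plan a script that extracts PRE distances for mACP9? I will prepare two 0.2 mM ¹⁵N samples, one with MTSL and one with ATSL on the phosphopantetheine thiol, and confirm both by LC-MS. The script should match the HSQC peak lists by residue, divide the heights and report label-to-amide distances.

Replace the ATSL input with a spectrum of your MTSL sample after ascorbate reduction, which gives single, holo-like peaks. On this arm, ATSL's acetylated head group doubles several amides, including your strongest PRE sites, although LC-MS will show one species. The arm may dock in two persistent poses, or the label may switch slowly between isomers. Neither peak matches holo, so the script cannot just pick one.

Label with tenfold MTSL (16 hours, 20 °C), remove free reagent and acquire all paramagnetic data. Add ascorbic acid to 1 mM from a 200 mM stock and leave for two hours at 25 °C. Keep out DTT and TCEP. Check the pH, let the returning peaks stabilise, and reacquire.

Have the script require single, full-strength reference peaks near holo positions at matched pH and temperature. Then solve I(ox)/I(red) = R₂ exp(−Γ₂t)/(R₂ + Γ₂), where R₂ is the reduced sample's proton rate and t the total INEPT time. Calculate r = [K(4τ + 3τ/(1 + ω²τ²))/Γ₂]^(1/6), with K = 1.23 × 10⁻³² cm⁶ s⁻², correlation time τ and proton angular frequency ω.

Build it around three lists: oxidised, reduced and holo.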